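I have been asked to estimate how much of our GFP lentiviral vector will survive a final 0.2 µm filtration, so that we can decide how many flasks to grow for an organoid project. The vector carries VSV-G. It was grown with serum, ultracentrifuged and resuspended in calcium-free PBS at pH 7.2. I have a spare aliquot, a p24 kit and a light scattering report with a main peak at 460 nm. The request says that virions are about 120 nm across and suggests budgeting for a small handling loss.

VSV-G vectors can stick to each other in neutral, calcium-free buffer when there is little serum protein per virion, forming clusters near 400-500 nm. Purification removes the proteins that disperse them. My 460 nm peak could therefore be the product itself, and a filter could hold back about half the p24. A budget based on single virions would leave us short.

I need to identify that peak before counting flasks.

1. I will measure the vector, PBS and an identically processed mock harvest at fixed attenuation and measurement position, comparing correlation curves as well as histograms. Only the buffer gets filtered beforehand.
2. I will calculate R, the intensity of the large peak divided by that of the free-virus peak. Large particles dominate scattering, so R cannot give me the fraction of virions at risk.
3. My key test is to titrate serum into several vector dilutions, including 0% and 10%, counting carried-over serum and keeping pH below 7.4. Clusters should give way to particles near 60-100 nm as serum per virion rises. Dilution in PBS alone is unlikely to separate them.
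4. Serum's own scattering also lowers R, so I will filter test portions with and without serum, measuring scattering and p24 before and after. Dispersed vector should keep its signal, while clustered vector should lose its large peak.
5. I will check that anti-VSV-G antibody and magnetic beads remove the large peak.

Because p24 readings vary with aggregation, each before-and-after pair needs matching serum, pH, calcium and standing time at assay. I will then divide the amount we need by the measured recovery in our intended buffer. If half passes, we grow twice as much, or disperse it first if the organoids tolerate serum. The expected sizes rest on one laboratory's experience, so my own aliquot must settle the budget.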